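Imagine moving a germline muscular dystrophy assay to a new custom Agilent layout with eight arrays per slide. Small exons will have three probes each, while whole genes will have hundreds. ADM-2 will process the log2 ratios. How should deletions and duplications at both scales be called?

Averaging suppresses noise, so scores approximate |mean log2 ratio| × √(probes)/noise. Long, shallow artifacts can therefore outscore real three-probe changes. On one custom design, choosing threshold 8 over 6 costs roughly half the true calls, counting unvalidated database matches. Check your layout using confirmed short variants.

Meanwhile, call at 6 without Fuzzy Zero and assess height separately. Require at least two probes, |mean| above 0.3, and at least a third of probes (two of three in three-probe calls) beyond +0.5 for gains or −0.8 for losses. Inspect all profiles and independently confirm reportable findings.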